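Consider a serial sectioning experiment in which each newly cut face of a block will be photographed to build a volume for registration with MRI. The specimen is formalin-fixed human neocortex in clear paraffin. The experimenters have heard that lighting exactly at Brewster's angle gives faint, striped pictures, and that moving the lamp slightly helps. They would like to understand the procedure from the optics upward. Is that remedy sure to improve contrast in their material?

Yes. In this material a small offset visibly improves contrast, although some stripes stay.

Begin with what reaches the camera. Paraffin is translucent, so a photograph contains light from the cut face and light from tissue still buried. Only the face belongs in that slice of the volume.

At Brewster's angle, the surface reflection is entirely s-polarized, which lets a polarizer favor it over light from inside. The angle follows from the refractive index:

θ = arctan(n) = arctan(1.54) ≈ 57°.

Since the angles of incidence and reflection are equal, place lamp and camera on opposite sides, each 57° from the surface normal. Put a linear polarizer before the lens and rotate it to pass the s-polarized reflection.

This reasoning selects the surface, but it does not ensure that tissues on that surface look different. Exact alignment in fact gives weak contrast and prominent vertical stripes, perhaps marks left by the blade. The polarized reflection might be drowning out the tissue's light, or shifting the lamp might just divert ordinary glare and uncover scattering from texture or shallow tissue, with Brewster's angle playing no special part.

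Both accounts lead to the same step. Leave camera and polarizer fixed, raise the lamp a few degrees and aim it down at the block. Contrast improves, and gray and white matter exchange brightness order. Identify them anatomically, and recheck thresholds after any lamp movement.

The original aim of excluding buried tissue sets the upper limit. A large offset can clear the stripes while letting deeper tissue show, so watch a tissue edge that slopes beneath the wax as you adjust.

To reduce leftover stripes, one option is to run column normalization and Fourier masking separately, each with median filtering, and retain the cleaner output. Choose the smallest offset that gives clear contrast without show-through, and hold it for the entire series.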